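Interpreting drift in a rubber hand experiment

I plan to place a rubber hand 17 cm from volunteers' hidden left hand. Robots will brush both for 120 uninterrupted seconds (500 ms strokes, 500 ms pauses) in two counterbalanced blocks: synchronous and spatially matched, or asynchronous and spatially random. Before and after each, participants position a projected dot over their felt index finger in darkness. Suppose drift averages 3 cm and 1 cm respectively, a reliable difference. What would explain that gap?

Let's put the sizes on the board. The visual and felt positions start 17 cm apart, so our drifts close about 18% and 6% of that distance. It is tempting to call 1 cm the baseline and credit synchrony with the other 2 cm, but both blocks do something to the participant.

First we ask what happens with no brushing. We are looking at a plausible hand for two minutes while our own lies still and its position signal fades. Vision usually locates a hand more precisely than proprioception, and partial recalibration needs no touch. Even a modest shift of 10–20% gives roughly 2–3 cm, about the whole synchronous effect. That pull should level off well short of 17 cm, so matching strokes may have little left to add.

Now we count the strokes. At one per second, the asynchronous block delivers about 120 demonstrations that the seen hand is not the felt one. Recalibration builds over roughly tens of seconds, while a mismatch is evident within a few strokes, and no break lets that evidence fade. The brain has good reason to keep the hands separate. If vision alone gives 2.5 cm, suppression accounts for 1.5 cm of our gap and synchrony for only 0.5 cm. Suppression dominates whenever that baseline exceeds 2 cm, which is quite plausible.

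Could carryover explain it? Counterbalancing and fresh pre-measurements should remove most of that, and any remainder is unlikely to create a consistent 2 cm difference.

So our likeliest explanation is that sustained mismatched stroking suppresses drift that seeing the hand would produce anyway, with synchrony adding relatively little. These two blocks cannot establish that split, or separate timing from spatial mismatch. We should add a 120-second vision-only block, expecting it to land nearer 3 cm than 1 cm, and collect ownership ratings separately, since drift can occur without felt ownership.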